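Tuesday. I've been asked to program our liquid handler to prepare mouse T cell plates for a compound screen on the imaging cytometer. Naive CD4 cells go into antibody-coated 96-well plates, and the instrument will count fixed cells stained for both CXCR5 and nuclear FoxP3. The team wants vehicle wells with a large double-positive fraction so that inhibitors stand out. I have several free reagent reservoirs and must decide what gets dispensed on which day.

My instinct is to schedule Treg induction and then an IL-6/IL-21 dispense. But that would drain FoxP3 from my baseline. Tregs from immunised mice could take it, but mine start naive.

TGF-β brings up CXCR5 too, so I need just one mix at activation: TGF-β, anti-IFN-γ and anti-IL-4. I'll skip IL-2, which would cost me CXCR5, and anti-IL-2, which would cost me FoxP3. The cells' own supply does the job.

I'll fix at day 3.5, without transfers, and hope for 40% or better. That's one lab's benchmark, so I'll check a vehicle plate by flow first.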